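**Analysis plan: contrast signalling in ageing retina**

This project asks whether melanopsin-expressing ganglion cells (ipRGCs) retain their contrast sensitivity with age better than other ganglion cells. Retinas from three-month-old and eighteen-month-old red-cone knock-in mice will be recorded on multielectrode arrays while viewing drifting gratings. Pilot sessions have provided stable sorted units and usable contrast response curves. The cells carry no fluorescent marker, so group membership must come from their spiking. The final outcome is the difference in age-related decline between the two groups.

The outcome depends on who enters each group. Synaptic blockade alone would identify about a third of putative ipRGCs, probably mostly M1, and leave the rest among our comparison cells. Weak melanopsin currents probably need synaptic drive to affect spiking, so we will also classify cells with the circuit intact.

1. We will design melanopsin-high and melanopsin-low spectra with equal excitation of each cone opsin. Even the low spectrum must transiently saturate rods, or rod differences could mimic melanopsin.
2. Following 90 minutes in darkness, drug-free retinas will receive ten interleaved 10 s steps per spectrum, separated by 80 s of darkness.
3. A unit passes if the high spectrum raises firing in the final 5 s or the 10 s after offset (t-test, p < 0.0025), with no equivalent rise in the initial 0.5 s. Widespread onset differences will prompt recalibration of matching and brightness.
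4. After recording the gratings, we will apply 80 µM DNQX and 130 µM DL-AP4 and verify that 500 ms flash responses vanish.
5. We will present ten 10 s steps at 460 nm, 90 s apart, at about 15.7 log melanopsin-effective photons/cm²/s. A 10 s window will slide from onset to 15 s after offset. A unit passes if its peak rate exceeds the preceding 10 s baseline (p < 0.0025).
6. **One pass in either test places a unit in the putative ipRGC group.** Most blockade-positive cells fail the spectral test, probably through persistent firing or depolarization block. Remaining units have "no detected melanopsin input" and may include M5 cells.
7. We will model contrast sensitivity against age, group and their interaction, with animal as a random effect.

This classification has had mixed success across labs, so the analyst must check it in melanopsin knockouts. Perhaps a third of positives could be false, and we will refit with thresholds tightened against that control. Spectral-only units will be called putative non-M1, since neither their anatomy nor their intrinsic photosensitivity is established.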